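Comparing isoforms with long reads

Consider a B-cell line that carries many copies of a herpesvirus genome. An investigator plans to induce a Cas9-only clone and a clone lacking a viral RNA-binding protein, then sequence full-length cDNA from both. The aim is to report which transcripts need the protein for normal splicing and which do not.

A working control can contain very little protein. Induced Cas9-only BCBL-1 clones support viral replication with much less ORF57 than parental cells, which might leave less sensitive targets unnoticed. Therefore induce parental cells beside both clones, blot against diluted parental lysate, and compare isoform fractions in all three.

“Splicing did not differ between the clones” is a safe description of a null. “The protein is dispensable” overreaches, since other factors could be compensating. Report little influence only when the control matches parental expression, known targets respond and acute depletion in parental cells agrees.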